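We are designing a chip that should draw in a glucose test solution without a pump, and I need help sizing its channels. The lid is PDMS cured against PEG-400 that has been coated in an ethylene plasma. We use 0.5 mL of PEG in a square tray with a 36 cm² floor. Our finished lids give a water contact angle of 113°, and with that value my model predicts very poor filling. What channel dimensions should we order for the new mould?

Hold the order, because 113° suggests that your lids have no coating, and you would be designing around a failed transfer. Your PEG is about 140 μm deep. The plasma-formed skin needs a layer of only 20–30 μm, probably so that its buckles can sit on the tray while supporting the PDMS. Expect failure beyond about 50 μm.

Remake the lids first. Weigh an Ar/O2-activated tray, pour in about 3.6 g of PEG, and leave it under vacuum for an hour, facing downward at about 35°. Weigh what remains and multiply the grams by 10,000/(1.123 × 36) to obtain micrometres. You need 0.08–0.12 g. Square trays may drain differently, so let the balance set the time.

Deposit about 200 nm of ethylene plasma polymer between two argon treatments, and cast only if the skin is closed and matte. Measure several spots on each rinsed lid, expecting about 20° or less.

Size the channels using those measurements. If chips will be stored for months, also require the model to fill with a lid angle of 70°, since wetting fades.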